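Beneath the porous membrane of a migration assay, cells can lie on the floor of the well. They crossed and then let go. Counting only those still on the membrane misses them, and makes a treatment that reduces adhesion look as though it reduces crossing.

In studies of non-recombining genes, analysts often omit very common variants. These can include harmful mutations carried upward by beneficial ones, so omitting them exaggerates adaptation. The mechanisms differ, but both methods leave out a class with its own character.

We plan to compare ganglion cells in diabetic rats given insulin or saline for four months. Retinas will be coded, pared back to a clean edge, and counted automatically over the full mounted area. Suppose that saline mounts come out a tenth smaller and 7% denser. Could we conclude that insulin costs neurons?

Paring determines what gets counted, and a sample stripped of an atypical part no longer stands for the whole.

| Case | Left out | Misreading |
|---|---|---|
| Migration | Detached cells | Less crossing |
| Genetics | Common variants | More adaptation |
| Retina | Sparse rim | Denser neurons |

Removing a tenth of the area at a third of the mean density adds about 7%, so insulin could be blamed wrongly.

Remember that lost periphery increases whole-mount density and decreases total counts, even with flawless counting. First inspect the margins, since smaller eyes or shrinkage also give smaller mounts. The rim can't be restored like omitted data, so exclude it equally. Using superior marks made at dissection, align the images at the optic disc with relief cuts digitally closed. Then compare each rat's density within the region that no mount lacks.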